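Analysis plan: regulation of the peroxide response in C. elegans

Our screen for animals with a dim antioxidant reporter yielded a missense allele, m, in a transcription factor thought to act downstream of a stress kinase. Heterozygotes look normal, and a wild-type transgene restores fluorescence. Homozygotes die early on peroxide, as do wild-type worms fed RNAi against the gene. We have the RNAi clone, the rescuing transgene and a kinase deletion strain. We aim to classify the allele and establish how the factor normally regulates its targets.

We will first ask whether removing the mutant product relieves the defect. Our existing results cannot establish loss of function, because some factors repress until signaling converts them into activators. A version stuck repressing can be recessive and rescuable, while RNAi also shortens survival by preventing induction.

1. **Knock down the gene in m/m.** We will treat mutant and wild-type worms with RNAi or empty vector, verify depletion, and score fluorescence and survival separately. Brightening in m/m will mean that its product actively lowers expression. Survival should recover only toward the null level. No change without verified depletion will count as inconclusive.

2. **Obtain two independent nulls.** We will delete the gene or, if RNAi restores fluorescence, mutagenize m/m and sequence bright revertants for intragenic stop codons.

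3. **Compare genotypes.** We will score wild type, m/+, m/m, m/null, null/+ and null/null together. Simple loss of function should be no worse than absence, so greater severity in both m/m and m/null than in null/null will indicate a harmful activity.

4. **Measure several endogenous targets.** We will assay nulls and wild type with and without peroxide. Lost induction will establish a positive role. Normal basal expression will leave repression possible, since resting signaling may already relieve it.

5. **Combine the factor and kinase nulls.** If this raises the kinase mutant's low basal expression, the factor represses when signaling is absent. Together with lost induction, that supports a switch. The double should resemble the factor null, and weaker suppression will suggest other kinase outputs. Restoring the wild-type factor should lower expression again.

We will assign loss of function if m is no more severe than the null in every readout and effective knockdown does not revert it. The precedent for a stuck repressor is a single gene, so we presume neither outcome. Meanwhile, we will report a recessive missense allele and its phenotypes, without a class or regulatory direction.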